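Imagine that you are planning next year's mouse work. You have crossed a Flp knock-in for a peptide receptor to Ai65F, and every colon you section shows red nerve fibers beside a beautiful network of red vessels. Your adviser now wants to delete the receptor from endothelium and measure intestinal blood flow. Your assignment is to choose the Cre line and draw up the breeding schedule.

Ai65F carries its own promoter and can produce tdTomato in gut, bladder and tracheal vessels with no Flp present. Your knockout therefore rests on probable background, however repeatable it looks. The evidence for this pattern is limited, so test it before you breed. Image colon from reporter-only mice with the same copy number, staining and exposure. If their vessels are dark, follow up your lead. If they glow, you need independent evidence, such as in situ hybridization, to justify targeting endothelium. And don't dismiss unlabeled cells as targets, because a cross that works well elsewhere may miss most expressing cells here.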